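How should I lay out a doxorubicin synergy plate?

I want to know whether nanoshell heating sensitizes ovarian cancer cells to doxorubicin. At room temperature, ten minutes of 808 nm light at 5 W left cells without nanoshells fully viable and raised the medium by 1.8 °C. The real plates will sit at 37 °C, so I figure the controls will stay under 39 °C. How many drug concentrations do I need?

Retitrate the laser on particle-free cells at 37 °C before choosing drug concentrations. Tolerated power can fall roughly three- to fivefold, so expect 5 W to cause damage that could pass for nanoshell sensitization. Your 39 °C estimate describes bulk medium, and the cells may be hotter. Try 0, 0.5, 1, 1.5, 2 and 2.5 W in the final setup. Stay below the first decline, requiring 90% viability at 24 hours against equally warmed, unlit wells in three runs. Evidence for that factor is narrow, so trust your own curve.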